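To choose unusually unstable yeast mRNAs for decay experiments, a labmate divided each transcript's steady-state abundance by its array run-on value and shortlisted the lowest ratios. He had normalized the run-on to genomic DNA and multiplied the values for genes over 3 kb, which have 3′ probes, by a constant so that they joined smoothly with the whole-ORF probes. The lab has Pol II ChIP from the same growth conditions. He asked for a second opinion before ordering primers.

The shortlist should wait, because its denominator probably still depends artificially on length. His constant repairs the seam between probe designs and nothing else. On either side, DNA-normalized run-on tends to fall off faster with ORF length than ChIP, which lacks the run-on labeling step. Short genes therefore get relatively inflated synthesis rates, making their mRNAs look too unstable, while unstable long transcripts may be missed.

He should rebuild the rates as follows.

1. Return to the run-on values divided by genomic DNA from the same membrane, then normalize and average the replicates. Drop the constant, and do not divide by length.
2. Keep genes that also have coding-region ChIP values. Take log2 and calculate z-scores for each assay, retaining the run-on log2 mean and SD.
3. Separate the two probe designs. Within each, smooth both assays against ORF length with lowess at a 20% span, or wider if the fit is ragged.
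4. Subtract the ChIP curve from the run-on curve to obtain the bias at each length. This is the essential step he missed. Subtracting individual ChIP values would discard real gene-specific information and bring in signal from inactive polymerases.
5. Inspect 2^(bias × SD), the fold error in each rate. His stability ratios are off by its reciprocal. If the curves match, no adjustment is needed.
6. Calculate corrected log2 rate = (run-on z − bias) × SD + mean, back-transform, and redo the abundance-to-rate ranking. Absolute units are unnecessary because scaling preserves order.
7. Verify that the rates now follow ChIP's length trend without an extra discontinuity. Compare their Spearman correlations with independent Pol II occupancy and H3K36me3 before and after correction.

That last check matters because the evidence comes from a single yeast platform and does not isolate the correction's contribution. The calculation also takes ChIP's trend as real and elongation speed as uniform, and double-stranded probes count antisense transcription. The revised candidates will still need his direct decay measurements.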